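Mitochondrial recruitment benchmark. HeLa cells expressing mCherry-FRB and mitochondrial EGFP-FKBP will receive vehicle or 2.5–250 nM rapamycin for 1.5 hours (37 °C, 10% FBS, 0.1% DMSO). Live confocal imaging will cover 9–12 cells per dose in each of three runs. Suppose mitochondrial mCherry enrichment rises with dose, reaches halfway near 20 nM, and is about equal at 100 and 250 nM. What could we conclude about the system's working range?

Rapamycin is poorly soluble in water, which matters when interpreting a plateau: if the drug came out of solution above 100 nM, the top two doses would deliver the same dissolved concentration and mimic saturation. The amounts here rule that out as a realistic explanation. With a molecular mass of about 914 g/mol, 250 nM corresponds to 0.23 µg/ml, roughly tenfold below its aqueous solubility of a few micrograms per millilitre. Proteins in the 10% FBS also bind the drug and help keep it dispersed. Precipitation is a concern at micromolar concentrations and above, well beyond this series.

The shape of the curve also agrees with ordinary saturation. A simple binding curve with a midpoint of 20 nM would reach about 11% of maximum at 2.5 nM, 83% at 100 nM and 93% at 250 nM. The last two values would look much alike given cell-to-cell variation in roughly 30 cells per dose, and they would be closer still if the mitochondrial anchors were filled or the cytosolic mCherry-FRB pool were depleted. An incubation of 1.5 hours is ample for recruitment that usually develops within minutes at the higher doses.

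We could therefore conclude that the system gives graded recruitment from the low nanomolar range up to about 100 nM, with an apparent EC50 near 20 nM. That value describes these cells, expression levels and medium, and is not a molecular binding constant. Doses of roughly 5–50 nM are the most useful for tuning partial recruitment, with about 20 nM giving half the maximal enrichment. For near-maximal recruitment, 100 nM is sufficient, and raising the dose to 250 nM adds little.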